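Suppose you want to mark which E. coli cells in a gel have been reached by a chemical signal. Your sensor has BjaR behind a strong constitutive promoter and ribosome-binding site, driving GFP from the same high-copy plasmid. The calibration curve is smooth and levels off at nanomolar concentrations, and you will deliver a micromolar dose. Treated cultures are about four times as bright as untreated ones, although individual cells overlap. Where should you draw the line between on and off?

Any line through overlapping populations will mislabel cells, so first widen the gap. This construct probably makes far more BjaR than it needs. Surplus activator turns on transcription without ligand and can also depress induced output. Cutting its translation a hundredfold or more can therefore make off cells much darker and on cells brighter.

Confirm that knocking out bjaR removes the background. Then give bjaR the ribosome-binding site B0033, nominally 1% of B0034, and build a still weaker version with an inefficient start codon. Leave GFP translation strong.

Run dose responses beside the original, subtract background, divide by optical density, and fit Hill curves. What do you pay? The half-maximal concentration, EC50, rises, perhaps severalfold to twentyfold. You have inducer to spare, so take the best on/off ratio among designs whose EC50 remains ten to twenty times below the dose reaching your cells. Trust that ratio only if the baseline exceeds autofluorescence.

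The evidence for these magnitudes is narrow, so let your own curves decide. Now measure single cells again and draw your line.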